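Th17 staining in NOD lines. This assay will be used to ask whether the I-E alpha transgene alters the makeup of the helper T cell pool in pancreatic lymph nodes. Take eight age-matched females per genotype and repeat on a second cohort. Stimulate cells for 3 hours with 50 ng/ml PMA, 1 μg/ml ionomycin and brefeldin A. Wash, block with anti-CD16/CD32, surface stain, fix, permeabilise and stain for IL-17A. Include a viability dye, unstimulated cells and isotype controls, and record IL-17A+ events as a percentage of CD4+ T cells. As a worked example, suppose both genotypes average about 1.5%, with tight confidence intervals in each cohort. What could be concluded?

Let's follow one Th17 cell out of the node. It arrives making little cytokine, then PMA and ionomycin bypass its receptor and switch on the genes it is already programmed to express. Brefeldin A traps the IL-17A inside. Three hours is enough for a committed cell to become detectable and far too short for a naive cell to differentiate. During washing and surface staining the brefeldin block can start to reverse, but with ordinary cold handling little escapes before fixation. So we are measuring the capacity the cell had in the mouse.

Could the stimulation hide some cells? Three hours is on the short side, and PMA lowers surface CD4. However, mouse CD4 cells normally remain easy enough to gate, and both genotypes get the same treatment. To conceal a real difference, the losses would have to depend on genotype and almost exactly offset it. We have no reason to expect that, and 1.5% is a plausible signal, provided the unstimulated cells sit well below it.

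Now we look at the denominator. A percentage can move because other CD4 cells expand or contract, and equal percentages can conceal different absolute numbers if one genotype has larger nodes. That would matter if we were asking how many Th17 cells each node holds. We are asking about the makeup of the helper pool, though, so the fraction of CD4 cells is the quantity we want.

We can therefore conclude that the I-E alpha transgene does not appreciably change the proportion of CD4 T cells able to make IL-17A in the pancreatic nodes of females at this age. With tight intervals in two cohorts, that is an informative negative, and the confidence interval on the difference tells us how large a shift we have excluded. The conclusion covers the Th17 share, while Th1 and regulatory cells would need their own stains.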